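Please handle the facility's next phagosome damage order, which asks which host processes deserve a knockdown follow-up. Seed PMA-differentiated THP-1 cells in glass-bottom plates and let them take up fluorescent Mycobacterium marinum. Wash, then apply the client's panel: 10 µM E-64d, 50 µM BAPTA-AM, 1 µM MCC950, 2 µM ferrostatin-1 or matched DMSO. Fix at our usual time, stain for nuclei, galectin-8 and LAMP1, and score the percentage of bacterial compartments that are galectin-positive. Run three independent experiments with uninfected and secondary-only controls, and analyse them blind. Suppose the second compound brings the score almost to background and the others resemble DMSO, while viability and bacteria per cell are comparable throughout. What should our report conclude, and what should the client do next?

The tempting conclusion is that BAPTA-AM prevents phagosome damage, so host calcium signalling deserves the knockdowns. But what I am scoring is galectin-8 recruitment, which needs both a breached membrane and a cell able to accumulate the marker there. Losing either would give this result.

Comparable viability and bacteria per cell argue against cell loss or reduced uptake, especially as the compounds go on after the wash. Blinding, replication and the staining controls make a scoring artefact unlikely. None of those, however, distinguishes an intact phagosome from a broken one that goes unmarked.

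Galectins bind sugars without calcium, so I doubt that chelation directly blocks binding. Still, the direction of the effect bothers me. Calcium escaping through small lesions triggers membrane repair, so I might have expected chelation to leave more damage. At 50 µM, BAPTA-AM can accumulate heavily, bind other metals and disturb metabolism and trafficking, which risks changing galectin availability or recruitment indirectly. It could also suppress the bacteria's ESX-1 secretion without changing their fluorescent counts. Real protection is plausible, but I cannot confidently favour it, and LAMP1 says nothing about membrane integrity. Knockdowns scored with the same stain would inherit that ambiguity.

Our report will conclude that BAPTA-AM strongly reduces galectin-8 recruitment to bacterial compartments, with reduced damage and a host calcium requirement both unproven. The other compounds had no detectable effect at these doses and this time point, which does not exclude their targets. Before ordering knockdowns, the client should repeat BAPTA-AM against DMSO with a galectin-independent readout, using digitonin to open only the plasma membrane and an antibacterial antibody to label exposed bacteria, with an ESX-1-deficient strain defining background. If exposure falls too, calcium-handling genes become reasonable candidates. If it persists, the follow-up belongs on galectin recruitment.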